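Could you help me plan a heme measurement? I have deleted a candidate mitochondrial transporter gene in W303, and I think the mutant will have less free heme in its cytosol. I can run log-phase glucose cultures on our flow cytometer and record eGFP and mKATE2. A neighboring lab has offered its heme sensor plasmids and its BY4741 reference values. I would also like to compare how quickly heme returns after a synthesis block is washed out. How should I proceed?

The natural first move is to borrow HS1-M7A and expect your neighbors' 20-50% occupancy. However, that range arises because a transposon partly disables HAP1 in BY4741. W303 has functional Hap1 and far less free heme, so your parent and mutant could both read nearly empty despite a real difference.

1. Verify HAP1 in both strains, because the sensor choice depends on it.

2. If it is functional, make HS1 your intended reporter. Although saturated in BY4741, it is around 70% occupied in W303 and can register a loss. Reserve M7A for a substantial increase.

3. Calibrate each sensor in each strain. Heme-depleted cells give R_empty, and permeabilized, hemin-saturated cells give R_full. For an eGFP/mKATE2 ratio R, occupancy equals (R − R_empty)/(R_full − R_empty).

4. Run both sensors once in untreated parent cultures before committing. Choose the one whose distance from empty most clearly exceeds the scatter between replicates. This matters because the W303 estimates rest on little data, the case for HS1 is inferred from resting occupancy, and M7A sometimes sits considerably higher than expected.

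5. Regard a few percent on M7A as healthy, provided HS1 is substantially loaded. Assay total heme independently, since free heme does not predict it. Hap1-defective cells have more free heme but about a quarter less in total.

6. If occupancy is surprisingly high, test catalase activity. Peroxide mobilizes heme, and losing cytosolic catalase can add roughly 30 percentage points to M7A.

7. For the washout, compare the mutant only with a parent of the same HAP1 genotype. Losing Hap1 slows delivery of new heme to the cytosol and nucleus, which would confound a comparison with BY4741.

8. Present the results as occupancy, because concentrations depend on assumed affinity and heme oxidation state. Repeat the pilot if you change medium or growth phase.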